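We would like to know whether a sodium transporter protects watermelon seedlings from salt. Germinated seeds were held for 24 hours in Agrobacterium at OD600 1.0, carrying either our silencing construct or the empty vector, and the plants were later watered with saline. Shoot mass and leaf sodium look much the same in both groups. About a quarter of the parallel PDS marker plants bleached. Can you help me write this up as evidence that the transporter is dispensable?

Your seeds spent a day at a density meant for leaves, which can sharply reduce silencing. The sparse bleaching suggests that unsilenced plants could be masking an effect, so postpone that conclusion. Dilute to OD600 0.4, using two parts of your usual suspension to three parts buffer, and repeat the simple one-day soak. That density works in watermelon but may not be optimal, so check 0.2 to 1.0 with PDS and matched empty-vector batches. Use whichever gives the most usable silenced plants per seed, confirm transporter knockdown by RT-qPCR, and then redo the salt treatment.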